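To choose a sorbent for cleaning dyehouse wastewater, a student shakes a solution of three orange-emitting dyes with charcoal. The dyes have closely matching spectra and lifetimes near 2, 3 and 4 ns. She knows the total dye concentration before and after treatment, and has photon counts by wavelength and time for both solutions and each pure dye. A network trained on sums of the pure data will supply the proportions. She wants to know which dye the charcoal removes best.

**1. How should she prepare the inputs?**

After summing, she should drop a fixed set of dim, noisy wavelengths and divide each remaining decay by its peak height, treating measured solutions identically.

**2. How could one scale factor per matrix spoil her ranking?**

It preserves slight spectral differences that the network learns but real solutions may not reproduce. A dye still present could appear completely removed.

**3. What would justify trusting the ranking?**

She needs accurate predictions for real, known blends. Synthetic tests miss this bias, and the remedy is only lightly tested.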